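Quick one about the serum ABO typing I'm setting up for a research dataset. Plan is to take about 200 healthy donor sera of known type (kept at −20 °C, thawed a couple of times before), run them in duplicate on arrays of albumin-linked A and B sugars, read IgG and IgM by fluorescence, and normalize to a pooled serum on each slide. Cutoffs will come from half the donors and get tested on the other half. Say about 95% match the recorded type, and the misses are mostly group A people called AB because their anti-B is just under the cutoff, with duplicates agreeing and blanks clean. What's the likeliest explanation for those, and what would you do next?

Most likely those are group A donors who simply have low anti-B. I'd run conventional tube reverse typing on them against A1 and B cells, with an anti-B titration, alongside a few correctly called group A sera. I'd expect weak but mostly detectable anti-B in the misses.

Anti-B levels vary widely among healthy people, and tend to be lower in group A than in group O, particularly for IgG. Serum typing calls someone AB when both antibodies seem absent, so a group A donor at the bottom of that range lands in exactly this category. Agreeing duplicates and clean blanks argue against bad spots or background, and values just under the cutoff are what you'd expect from the tail of a continuous distribution.

I did wonder about the earlier thaws, but antibodies in whole serum tolerate a couple of cycles well. IgM is somewhat more sensitive than IgG, yet any loss should be small beside donor differences of tenfold or more. Your cutoffs also come from sera with the same storage history, so a modest shared loss is already built in. I wouldn't collect fresh samples on that account.

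With the titres in hand, look at the anti-B IgM and IgG signals separately and see whether the misses sit above the true AB donors. If they do, a slightly lower cutoff may recover them. If they overlap, define an indeterminate band and resolve those samples by conventional typing or the donor record. Keep the original 95% as your held-out result, since any rule adjusted after seeing these misses needs new samples to test it. With 100 test donors, that is about five errors, so report it with its confidence interval of roughly 89 to 98%, and note that weak anti-B is the main source of false AB calls.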